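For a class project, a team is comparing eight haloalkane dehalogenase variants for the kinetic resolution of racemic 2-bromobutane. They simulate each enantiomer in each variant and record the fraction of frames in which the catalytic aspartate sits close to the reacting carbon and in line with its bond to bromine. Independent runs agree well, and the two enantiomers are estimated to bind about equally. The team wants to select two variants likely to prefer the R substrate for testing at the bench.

**Question 1. When would these fractions be a doubtful guide to selectivity?**

They become doubtful when the reacting carbon bears bulky or conjugating substituents, such as phenyl. Clashes and orbital alignment can then decide the outcome at the transition state, which classical dynamics never reaches. More sampling would not help, and one would compare the competing transition states in a large DFT cluster model.

**Question 2. Does that concern apply to this substrate?**

It does not. Apart from the leaving bromine, the reacting carbon in 2-bromobutane carries a hydrogen, a methyl group and an ethyl group. There is no ring to align and no large substituent to accommodate. Counting near-attack conformations is a sensible screen for such a small aliphatic molecule.

**Question 3. How should the team make its choice?**

They should divide the R fraction by the S fraction for each variant, using the same geometric criteria throughout. They should then take the two highest ratios among variants in which R regularly reaches a reactive pose. The planned bench assays will establish the actual selectivities.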